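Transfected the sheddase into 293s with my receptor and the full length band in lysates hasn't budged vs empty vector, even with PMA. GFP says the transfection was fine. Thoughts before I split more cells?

Look in the medium before changing the transfection. Much of an overexpressed receptor sits in the ER and Golgi, and synthesis replaces what is cut, so the lysate band can stay flat despite good shedding.

Next time, wash at 24 to 36 hours and collect in minimal serum-free medium for 1 to 2 hours, with and without 100 nM PMA. Spin out cells, concentrate or TCA precipitate, and blot with an ectodomain antibody. Include empty vector, a catalytically dead sheddase and, assuming it's an ADAM, 10 µM batimastat. Endogenous ADAM10 and ADAM17 may already be doing the job, which would show as inhibitor-sensitive release with empty vector.

If the medium is blank, check the sheddase itself, since GFP only reports DNA delivery. Blot your existing lysates for its mature form, and reprobe for the receptor's C-terminal stub if you have a tail antibody. Overexpressed ADAM17 often stays immature without extra iRhom, while ADAM10 responds better to ionomycin than PMA. Add 10 mM 1,10-phenanthroline to fresh lysis buffer to prevent autocleavage.

The other candidate is receptor that never reaches the surface, so check by flow cytometry and use less receptor DNA if it's stuck inside. If a known substrate sheds and your surface receptor doesn't, you may have the wrong protease. For high background, move to knockout cells.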